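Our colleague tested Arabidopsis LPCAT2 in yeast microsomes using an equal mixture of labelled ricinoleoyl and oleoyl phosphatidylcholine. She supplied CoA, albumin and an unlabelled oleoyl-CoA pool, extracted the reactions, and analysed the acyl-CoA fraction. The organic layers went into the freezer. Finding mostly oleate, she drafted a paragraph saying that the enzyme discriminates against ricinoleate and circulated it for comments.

An acyl-CoA signal reflects what LPCAT makes minus what yeast thioesterases break down. Those enzymes attack ricinoleoyl-CoA some five times faster than oleoyl-CoA, and only oleoyl-CoA is well sheltered by albumin. Even with the unlabelled pool present, transferred ricinoleate becomes almost entirely free acid. Her conclusion may therefore be backwards.

The frozen organic layers can settle this. She should separate them by thin-layer chromatography and count both free acids. She should also confirm that her acyl-CoA fraction included the denatured albumin, which carries most of the ester. For each acyl group, transfer is the acyl-CoA dpm plus the free acid dpm, less the same sum for empty-vector microsomes, divided by specific radioactivity.

Because phospholipases can produce the same acids, she needs a further incubation with the CoA scavenger DTNB in excess over free thiols. If both products shrink to traces, the release requires CoA. Simply withholding CoA would only halve it, since hydrolysis of the unlabelled pool supplies more. The paragraph should be rewritten from the combined totals.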